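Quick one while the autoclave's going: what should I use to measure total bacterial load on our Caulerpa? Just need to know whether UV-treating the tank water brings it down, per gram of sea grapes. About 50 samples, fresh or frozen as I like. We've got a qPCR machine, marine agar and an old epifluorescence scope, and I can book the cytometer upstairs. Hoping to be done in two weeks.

I'd use plate counts on marine agar, from fresh samples. They capture only culturable bacteria, but give a practical comparison of live load within two weeks. Universal 16S qPCR also counts Caulerpa chloroplasts, and algal debris complicates cytometry.

1. Rinse about 1 g in sterile seawater, blot consistently, and weigh. Process it the same day, since freezing kills cells.
2. Homogenize in 9 mL of sterile seawater. This includes internal bacteria, so vortex intact pieces with glass beads instead if only the surface matters.
3. Make tenfold dilutions and spread 100 µL in duplicate. Pilot 10⁻² to 10⁻⁶ on a few samples, then choose three dilutions, which means about 300 plates.
4. Incubate at 25 °C, check for spreaders on day two, and count on day five. Use plates with 30 to 300 colonies and compare log CFU per gram.
5. Fix some of each suspension in 2% formaldehyde and refrigerate it. If you need true total counts, stain with SYBR Gold within a few days and count about 20 fields on 0.2 µm black filters under your scope.

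Process treated and control samples together each day, using fronds of similar age. Spread them across independent tanks if you can, ideally at least three per treatment, because the tank is your real replicate.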